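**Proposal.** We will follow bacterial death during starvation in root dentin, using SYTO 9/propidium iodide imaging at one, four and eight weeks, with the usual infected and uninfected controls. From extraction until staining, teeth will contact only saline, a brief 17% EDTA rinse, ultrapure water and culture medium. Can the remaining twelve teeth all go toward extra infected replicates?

**Review.** Before allocating them, I considered whether the tissue could be mistaken for its occupants, since porous supports can soak up a probe. Beads used to hold vesicles, for instance, adsorb RNA that then passes for loaded cargo.

The dental counterpart follows sodium hypochlorite exposure, which degrades collagen and is aggravated by EDTA. Bacteria-free dentin can then stain red, probably by retaining dye, creating a false gradient of death. Your list of solutions contains no hypochlorite at any stage, so that damage is absent, and brief EDTA is the appropriate way to open tubules.

The existing controls suffice. Add four infected teeth to each time point and compare matching root levels.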